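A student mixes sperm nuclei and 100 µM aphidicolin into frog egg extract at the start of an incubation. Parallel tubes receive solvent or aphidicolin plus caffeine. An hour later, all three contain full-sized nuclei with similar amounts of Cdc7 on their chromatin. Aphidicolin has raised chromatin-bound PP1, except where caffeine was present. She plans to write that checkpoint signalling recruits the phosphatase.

**When does dosing at the start mislead?**

Etoposide added with sperm traps topoisomerase II, stunts nuclei and reduces Cdc7 binding regardless of checkpoint activity. That drug should therefore wait about 30 minutes.

**Must she delay her drug too?**

No. She used aphidicolin, which inhibits DNA polymerases and does not trap topoisomerase II. Her nuclear sizes and Cdc7 levels are normal.

**What should she write?**

She can report caffeine-sensitive PP1 recruitment as evidence of checkpoint dependence, as planned. Results vary among labs, so she should confirm it in a fresh extract.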